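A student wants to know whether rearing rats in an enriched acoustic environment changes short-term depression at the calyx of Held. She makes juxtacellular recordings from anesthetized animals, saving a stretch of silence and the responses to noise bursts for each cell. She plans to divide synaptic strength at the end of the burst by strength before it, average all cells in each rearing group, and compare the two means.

**1. Why might the means differ even if the synapses are identical?**

Spontaneous spikes probably depress the synapse before any sound arrives. In a depletion model, her ratio is about (1 + fτ × spontaneous rate)/(1 + fτ × evoked rate), where f is the fraction depleted per spike and τ is the recovery time constant. A group that fires faster in silence will seem to depress less.

**2. How should she analyze the recordings?**

She should plot each cell's ratio against its spontaneous rate, check that the groups have similar spontaneous and evoked rates, and compare slow and fast cells separately. Slow cells have the most strength left to lose, so they reveal differences that pooling dilutes.

**3. What should she settle before rearing more animals?**

She needs a strain with enough quiet cells. Among mice, young adult C57BL/6J animals are suitable, especially their cells below about 20 Hz, whereas 129S2 × C57BL/6J hybrids fire roughly twice as fast and barely depress further. That guidance rests on limited evidence and may not transfer to rats, so she should pilot both measurements with her own strain, age and anesthetic.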